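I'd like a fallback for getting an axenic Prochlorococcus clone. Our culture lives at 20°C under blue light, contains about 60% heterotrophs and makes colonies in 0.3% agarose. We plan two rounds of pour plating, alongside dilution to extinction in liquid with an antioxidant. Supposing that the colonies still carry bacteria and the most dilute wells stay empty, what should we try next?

Both routes try to separate a cell from neighbours that it may also need. With such a dependence, a shared space allows growth but lets the neighbours follow, while solitude removes their benefits along with them. Repeating either procedure leaves that conflict in place.

On your plates, heterotrophs would probably be swimming through the agarose to the colonies. In your wells, the antioxidant would be an incomplete substitute for living bacteria. You might decide that the strain cannot be purified, without ever having offered it chemical exchange in the absence of contact.

Filter plating offers exactly that. First passage the culture repeatedly in exponential phase until heterotrophs are below half of all cells, and preferably below a tenth. Grow a helper such as Alteromonas to mid-exponential phase and stir it into your soft agarose medium at 35°C, at 100,000 cells/mL. Cover each set plate with a 0.2 µm filter only when you are ready to spot. Apply twelve 10 µL drops, using dilutions down to 1.25 cells per drop, and leave them in the hood until no liquid remains for contaminants to swim in.

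Separate undiluted spots should grow within two weeks, and single colonies within four to six. Success varies by strain, so try another helper if only the dense spots grow. Otherwise, compare colony counts with input to judge clonality, and screen many picks by marine broth and SYBR staining.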